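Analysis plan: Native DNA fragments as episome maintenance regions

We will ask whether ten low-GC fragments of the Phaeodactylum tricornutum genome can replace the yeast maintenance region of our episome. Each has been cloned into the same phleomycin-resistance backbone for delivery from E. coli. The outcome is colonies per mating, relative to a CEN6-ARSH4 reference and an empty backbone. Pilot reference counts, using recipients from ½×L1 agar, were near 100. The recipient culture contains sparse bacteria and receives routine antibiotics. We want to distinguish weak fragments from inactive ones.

All recipients will be grown on ½×L1 agar containing 5% LB before mating. Weak fragments will give few colonies, so counting noise limits this screen. LB should approximately double the colonies from a fixed cell input and supply cells for about twice as many matings. Keeping the pilot medium for fear of feeding sparse bacteria would forfeit both gains.

**Preparation.** Growth and mating agar will consist of 10 g agar autoclaved in 450 mL water, completed at 50°C with 500 mL sterile L1 and 50 mL LB. After four illuminated days at 18°C, lawns will be examined microscopically, pooled and set to 5 × 10⁸ cells/mL. Bacterial overgrowth will halt the run until the stock has been treated and both media compared.

**Delivery.** Each 50 mL donor culture will be harvested at OD600 0.8–1.0 and taken up in 600 µL SOC. We will plate 200 µL with 200 µL of recipients and incubate for 90 minutes at 30°C without light. Every mating will receive two days of recovery under growth conditions, then 7–10 days on ½×L1 agar with 20 µg/mL phleomycin.

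**Analysis.** Each fragment's count will be divided by the reference count from the same batch, and ratios will be reported with their spread across three independent batches. Pilot counts will be excluded because their growth medium differs. Counts will be treated as relative yields, since recovery can produce siblings. A valid batch requires a clear no-donor plate and an empty backbone at least a hundredfold below the reference.

**Confirmation.** Lines from promising fragments will be passaged, shown to be donor-free on LB at 37°C, and tested by transforming their DNA into E. coli.

**Uncertainty.** The LB benefit rests on limited evidence. Each batch will therefore include a reference mating with an equal number of cells from plain agar, reported separately.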